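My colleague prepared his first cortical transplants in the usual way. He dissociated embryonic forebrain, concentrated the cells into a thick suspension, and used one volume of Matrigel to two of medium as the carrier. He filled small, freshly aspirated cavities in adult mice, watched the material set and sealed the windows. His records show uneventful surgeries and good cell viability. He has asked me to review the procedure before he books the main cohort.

I would change the carrier to one volume of Matrigel per four of medium. His recipe respects the conventional minimum for firm gels, but setting does not guarantee a good fill: at 1:2 or 1:3, grafts often vary in size and leave spaces beside host tissue. Dense, confined suspensions can set at only about 2 mg/mL. Diluting to 1:5 sacrifices area, though vascularization may benefit. Because support is limited and differs by laboratory, he should first examine two-week grafts at 1:3, 1:4 and 1:5. If set grafts show gaps, he should try diluting before enriching.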